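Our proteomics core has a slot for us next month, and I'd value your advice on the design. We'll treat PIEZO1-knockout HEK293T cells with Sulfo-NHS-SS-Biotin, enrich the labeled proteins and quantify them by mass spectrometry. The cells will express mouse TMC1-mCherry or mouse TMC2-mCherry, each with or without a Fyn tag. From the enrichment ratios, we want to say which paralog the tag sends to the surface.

Your design could wrongly suggest that the tag works only for TMC2. Both tagged proteins reach the surface in these cells, but TMC2 labels well and mouse TMC1 only weakly. That difference arises before the sample enters the spectrometer, so it carries into your enrichment.

Before the slot, set up all four conditions with EGFP-CAAX and collect confocal sections. Use the Manders coefficient to find how much of this membrane marker's signal coincides with mCherry. On average it should be around half for either tagged paralog, and at most about 1% for the retained versions without Fyn. Don't present that as the percentage of channel delivered.

Next, purify plasma membranes from the TMC1 pair and blot them. Both will contain TMC1, so the confirmation is a stronger band with Fyn. Should you wish to claim insertion, also stain an extracellular epitope on unpermeabilized cells.

Use the enrichment ratio for TMC2 as planned. If TMC1's ratio is unconvincing but the images and membranes both favor the tagged version, conclude that Fyn delivers it too.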